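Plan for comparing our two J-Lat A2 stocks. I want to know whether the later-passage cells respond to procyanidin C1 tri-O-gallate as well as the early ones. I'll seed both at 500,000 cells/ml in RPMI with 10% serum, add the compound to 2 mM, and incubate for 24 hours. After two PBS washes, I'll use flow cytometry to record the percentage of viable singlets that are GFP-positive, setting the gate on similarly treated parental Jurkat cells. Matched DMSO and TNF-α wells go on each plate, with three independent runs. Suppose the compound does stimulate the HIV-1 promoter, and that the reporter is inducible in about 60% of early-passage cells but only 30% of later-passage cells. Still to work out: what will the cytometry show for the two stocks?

The dose has to be checked first, because the readout needs cells that stay healthy long enough to make GFP. The compound's molecular weight is roughly 1,320, so 2 mM is about 2.6 mg/ml. Galloylated procyanidins are normally used on cells at tens of micromolar, and this is roughly 40 to 100 times higher.

It is also a tannin. Medium with 10% serum contains only about 4 mg/ml protein, so serum cannot safely bind that much, and I should expect precipitation and extensive binding to cell membranes. Polyphenols also oxidise in culture medium, generating peroxide and quinones. Jurkat-derived cells are very unlikely to tolerate this for 24 hours. Even a 100 mM stock would add 2% DMSO on top.

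My controls won't rescue the comparison. Treated parental Jurkat cells will die too, leaving little on which to set a gate. Gating on viable singlets will remove the dead cells but leave a tiny, selected remainder, mixed with precipitate and damaged cells that may escape the viability stain. Any GFP in that remainder could reflect stress or selective survival. Both stocks get the same exposure, but killing both erases the difference I want to measure.

I should first titrate from about 5 to 100 μM, recording viability and absolute live-cell counts alongside GFP, then compare the stocks at an active dose that leaves most cells alive. Only there could the twofold difference appear, approaching 60% and 30% if induction is maximal.

As written, the compound wells will most likely show debris and dead cells in both stocks, with too few viable singlets for a meaningful GFP percentage. The TNF-α wells should still show roughly 60% versus 30%, but that won't tell me how either stock responds to the compound.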